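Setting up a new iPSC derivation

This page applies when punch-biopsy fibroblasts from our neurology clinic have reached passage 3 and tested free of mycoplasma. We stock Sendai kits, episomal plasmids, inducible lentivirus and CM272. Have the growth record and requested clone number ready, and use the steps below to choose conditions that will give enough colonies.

1. Fix the vector before choosing additives, because CM272's roughly threefold benefit applies to lentivirus and episomal plasmids.
2. Withhold CM272 from Sendai cultures. It can wipe out colony formation, probably because the interferon genes it induces block vector RNA replication.
3. Never compensate with extra plates, since each would face the same loss of reprogramming factors.
4. For enhanced, integration-free derivation, transfect episomal plasmids and then treat, as these need no RNA replication.
5. Confine any Sendai exception to a small vehicle-controlled pilot. The evidence is limited, but a whole derivation is at stake.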